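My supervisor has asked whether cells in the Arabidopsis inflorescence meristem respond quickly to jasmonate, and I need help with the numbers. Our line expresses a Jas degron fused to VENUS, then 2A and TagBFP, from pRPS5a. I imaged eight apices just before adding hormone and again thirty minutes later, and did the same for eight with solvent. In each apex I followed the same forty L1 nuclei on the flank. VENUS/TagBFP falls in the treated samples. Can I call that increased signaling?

Yes, provided the fall exceeds whatever happens with solvent. Reporters built like yours need extra care when the meristem center is compared with the periphery, because their ratio is lower at the center even without a degron. That comparison calls for a baseline map from a nondegradable line. You followed the same flank nuclei through time, so the central dip never enters your measurement, and an ordinary paired analysis will do.

Subtract background in both channels and calculate R = VENUS/TagBFP at each time. For every nucleus, calculate F = R after/R before, then take the median F for each apex. Divide the mean of the treated apices by the mean of the solvent apices, which accounts for bleaching and handling shared by both groups. Get a confidence interval by resampling apices, since your sample size is eight per group.

Look at the separate channels to confirm that VENUS fell while TagBFP behaved as it did with solvent. If so, and the interval lies below one, report that jasmonate increased signaling in flank cells within thirty minutes.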